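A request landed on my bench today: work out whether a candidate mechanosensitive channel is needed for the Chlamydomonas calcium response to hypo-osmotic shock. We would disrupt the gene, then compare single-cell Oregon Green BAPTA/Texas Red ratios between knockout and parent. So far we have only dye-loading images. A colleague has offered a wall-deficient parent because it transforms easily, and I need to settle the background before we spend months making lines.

I should build the knockout in a walled wild type. A wall-deficient parent may already lack hypo-osmotic spikes, leaving my knockout nothing to lose. A strong salt response wouldn't reassure me, since sensitivity doesn't carry across stimuli. The wall's role is unproven, so I'll image both possible parents before committing.

I'll shock them with a fast change to deionized water plus 50 µM CaCl₂, as gentle steps could leave everything flat. Because the peaks are small, my criterion will be a ratio more than 3% over baseline for two frames running.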